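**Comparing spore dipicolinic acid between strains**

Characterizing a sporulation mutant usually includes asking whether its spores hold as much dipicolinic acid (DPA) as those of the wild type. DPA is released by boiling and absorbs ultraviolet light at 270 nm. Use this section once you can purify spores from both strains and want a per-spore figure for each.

Always measure an unboiled portion of each preparation, and confirm the answer with terbium. Spores nearly devoid of DPA can yield strongly absorbing supernatants before heating, so equal boiled readings against buffer do not demonstrate equal DPA.

1. Grow about three independent preparations per strain. Background varies by preparation, and rereading one extract cannot expose it.
2. Determine spore counts per OD600 unit, because DPA loss can change refractility.
3. Dispense two equal aliquots per preparation, each with about 2 × 10^7 spores in 1 ml. Give one an hour of boiling and the other an hour at 37°C. The second captures background that a buffer blank misses.
4. Pellet the spores and read both supernatants. Report the two values with ΔA270 = boiled − unboiled, since a high baseline with little increase warns of interference or leakage.
5. Transfer 10 µl of each supernatant into 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. After 15 minutes, read fluorescence (270 nm excitation, 545 nm emission). The terbium-dependent signal identifies DPA, and a substantial amount without boiling suggests leakage or premature germination.
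6. Prepare standards in the identical buffer, as phosphate can lower the signal. In the linear range, calculate DPA per spore = (boiled − unboiled concentration) × extract volume / spore count.
7. Spike extracts with DPA. Good recovery justifies preferring fluorescence when the assays conflict.
8. Look for wet-heat sensitivity, lower density and a smaller germination OD600 drop. Brightness and colony formation are poor guides, because DPA-less spores can retain both.
9. If DPA is absent, add 100 µg/ml during sporulation. Restoration points to a synthesis defect, whereas failure suggests an uptake defect without proving it.

The high background is documented in *Clostridium difficile*, but its source and wider prevalence are unknown. DPA-less *Bacillus subtilis* spores generally lyse before purification. Absorbance remains acceptable for strains and preparation methods already validated with a specific assay.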